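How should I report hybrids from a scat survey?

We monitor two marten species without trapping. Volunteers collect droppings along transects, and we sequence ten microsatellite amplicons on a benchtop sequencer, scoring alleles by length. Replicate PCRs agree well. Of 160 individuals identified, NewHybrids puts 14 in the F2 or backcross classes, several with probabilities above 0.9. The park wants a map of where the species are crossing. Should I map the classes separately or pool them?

Best answer: Hold off on either map, because you may have no hybrids. With about ten microsatellites, NewHybrids can label roughly a tenth of pure animals as hybrids, which would cover all 14. Repeats mutate to the same lengths in separate species, and across so few loci chance sharing can pass for mixed ancestry. Sequencing, clean replicates and high probabilities don't rule that out.

That tenth rests on limited simulations at a 0.5 cutoff. Stricter cutoffs or diagnostic loci may do better, so test your own panel.

1. Get pure reference tissue of both species, from near the park and far away.
2. Simulate parentals, F1s, F2s and backcrosses from those genotypes, and analyze them with your exact settings. The fraction of simulated parentals called hybrids is f. If all your martens were pure, you would expect 160 × f false calls. This is the crucial comparison: unless 14 exceeds that expectation and its uncertainty, you haven't shown crossing.
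3. Run Structure at K = 2 and compare animal by animal. Calls made only by NewHybrids stay unresolved, since Structure misses some real hybrids.
4. Rerun with and without references and on subsets, and distrust any call that changes.
5. Type suspects and references at thousands of SNPs, collecting better DNA if needed. Recent hybrids should have mixed ancestry and lie between the species on the principal component separating them.
6. Order the SNP data as distant species A, park A, park B and an outgroup. Calculate D = (ABBA − BABA)/(ABBA + BABA), with a block jackknife for significance. Ongoing local gene flow predicts positive D, while similar sharing near and far suggests older exchange or none. Mismatched mitochondria alone don't show current crossing.

Meanwhile, tell the park these are putative hybrids, and say nothing about their fertility or a weak species barrier.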